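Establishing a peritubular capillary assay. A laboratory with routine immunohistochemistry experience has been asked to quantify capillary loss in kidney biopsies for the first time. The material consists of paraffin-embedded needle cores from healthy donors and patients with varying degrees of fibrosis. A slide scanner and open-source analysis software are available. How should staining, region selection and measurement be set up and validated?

Use CD34 with DAB and measure cortical capillary density in QuPath.

1. Stain 3 µm sections with QBEnd/10 after heat retrieval, including a control in each run. Add serial trichrome for fibrosis and D2-40 to identify lymphatics. Use CD31 if stromal CD34 interferes.
2. Scan at 40x and annotate all cortex blind, including scars but excluding glomeruli, larger vessels, capsule and crushed edges. Prespecify adequacy, such as seven glomeruli.
3. Train one classifier across fibrosis grades. Report capillaries per mm², plus area fraction and capillaries per tubule, since atrophy changes the denominator.
4. Validate against two observers' counts in about 20 biopsies, seeking an intraclass correlation above 0.8 and no fibrosis-related bias. Restain a subset to test reproducibility.

Match donor and patient processing where possible, since perfusion alters lumen size.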